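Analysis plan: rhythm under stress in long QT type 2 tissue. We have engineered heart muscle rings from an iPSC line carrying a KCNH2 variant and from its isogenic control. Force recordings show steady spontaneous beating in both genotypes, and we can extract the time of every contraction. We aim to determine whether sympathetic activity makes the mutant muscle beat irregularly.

The primary challenge will be neuronal stimulation. KCNH2 variants can make sympathetic neurons hyperactive, and bath isoprenaline bypasses that defect. It can even steady mutant tissue that nerves would destabilize, so 1 µM isoprenaline will serve only as a separate comparator.

We will fuse day-40 sympathetic organoids to four-week rings and culture them for six weeks, making all-control, all-mutant and control-muscle/mutant-neuron tissues. The last group isolates the neuronal contribution.

After a baseline at the calcium concentration giving half-maximal contraction, tissues will receive 100 nM atropine to block cholinergic effects, then 30 µM nicotine. The endpoint is the standard deviation of interbeat intervals in the first 30 seconds minus its baseline value, compared across groups. Later windows could miss a transient response. We will inspect traces to separate extra beats from smooth acceleration.

Propranolol-reversible acceleration in controls will verify coupling, and nonresponders will be reported. Neuron-free mutant rings will test for direct nicotine effects. Irregularity persisting under 1 µM propranolol will not exclude a neuronal trigger. Evidence for this mechanism covers few variants, so we will not assume ours shares it.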